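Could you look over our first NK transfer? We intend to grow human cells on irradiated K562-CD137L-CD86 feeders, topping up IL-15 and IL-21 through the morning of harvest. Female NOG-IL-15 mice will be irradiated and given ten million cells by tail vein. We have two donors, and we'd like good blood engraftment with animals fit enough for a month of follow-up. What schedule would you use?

I would drop those last top-ups. Cells that go directly from stimulation into these mice make them shed weight a day or two later. The effect is temporary, but irradiation makes it worse and certain donors make it dramatic.

Give 0.9 Gy four days before transfer. Two days before transfer, wash both donors' cells and put them in medium with no IL-15, IL-21 or other cytokine. A rest of two to four days after washing prevents the weight loss. You needn't fear for engraftment, since rested cells reach the same or greater numbers in blood and spleen. Inject ten million viable cells, and watch both groups carefully at 24–48 hours.

Other groups' results with this are mixed, so build a check into your first experiment. After washing, split one donor's culture and put half back in cytokines. Dose the two sets of mice equally, add some that get irradiation only, and follow weights and blood counts. Unless resting lets you down there, use it for all your later transfers.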